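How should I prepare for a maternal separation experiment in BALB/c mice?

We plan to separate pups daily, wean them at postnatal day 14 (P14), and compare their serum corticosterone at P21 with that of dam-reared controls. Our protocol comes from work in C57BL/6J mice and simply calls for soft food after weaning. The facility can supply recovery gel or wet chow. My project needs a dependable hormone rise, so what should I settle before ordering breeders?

Best answer: Settle the food, because it is part of your treatment. In separated C57BL/6J pups weaned at P14, recovery gel alone lowers weight and raises P21 corticosterone, while moistened complete chow leaves both near control values. Taking whichever the facility has ready could cost you the rise. That isn't established for BALB/c, so start with a pilot.

At weaning, split each of several separated litters between DietGel Recovery alone and moistened complete chow. Keep other litters with their dams. Weigh the pups regularly, set humane endpoints that anticipate low weights on gel, and sample all three groups at P21. Record the product, formulation, amount, feeding window and any access to chow, and match them in later cohorts. Any sample size for a chow experiment must come from chow data.

If gel gives higher corticosterone than both chow and controls, use gel and describe the rise as diet-dependent. If both diets raise it similarly, choose chow to support growth. If neither raises it, revise the model before breeding the main cohort.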